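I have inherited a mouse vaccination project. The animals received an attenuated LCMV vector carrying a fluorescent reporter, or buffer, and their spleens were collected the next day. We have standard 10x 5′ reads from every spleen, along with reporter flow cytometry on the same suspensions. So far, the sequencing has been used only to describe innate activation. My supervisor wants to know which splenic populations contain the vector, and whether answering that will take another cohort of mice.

My first instinct is to request new mice and virus-specific primers, because LCMV RNA has no poly(A) tail for oligo-dT to bind. But that inference fails in cultured human PBMCs, where the unchanged 5′ kit detects vector RNA in roughly a third of monocytes after a day. Our reads may well hold the answer. That expectation is not established for tissue from vaccinated animals, so I will pilot the analysis on one reporter-positive spleen and one buffer control.

The key job is the reference. I will add the vector's NP, GP, L, Z and reporter coding sequences to the mouse genome, annotate each as a gene, and realign both samples. Without those entries, even abundant vector RNA goes uncounted. I will also check that we have at least 30,000 reads per cell.

I will initially count a cell as positive if it has any vector gene. The control should have none, and I will look for concentration in myeloid populations that agrees with the flow data. Dissociation could release viral RNA, which the control cannot reveal, so I need to inspect empty droplets and lymphocytes from the vaccinated spleen. Appreciable background means raising my threshold.

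If the pilot holds up, I will realign everything and calculate positives divided by total cells for each mouse and population. Depth-normalized NP among positives gets its own plot, since a rarely positive population could still carry a heavy load. Then I will compare host expression among positive cells, negative cells from vaccinated mice, and control cells within each population.

Rare dendritic subsets may be too sparse. A future run could enrich for MHC class II, the mouse counterpart of HLA-DR enrichment.

I will label the calls as vector RNA-positive, since some infections may be missed and RNA does not prove productive infection. Only poor signal despite convincing reporter fluorescence would send me to custom primers.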